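Does a positive result become more believable when it keeps recurring? The Legiolert water test scores brown or cloudy culture wells as Legionella pneumophila. Other bacteria can give that signal, and if one settles in a tap, well after well turns positive, week after week. Agreement is cheap when every observation is open to the same impostor. Now let's visit a veterinary clinic.

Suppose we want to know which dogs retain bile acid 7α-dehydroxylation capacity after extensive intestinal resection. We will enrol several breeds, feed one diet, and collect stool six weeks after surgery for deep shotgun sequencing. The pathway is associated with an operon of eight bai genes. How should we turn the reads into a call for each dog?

We will be recognising organisms by indirect signs, in a community where nobody has shown us that the signs are exclusive. Anything else bearing them will swell the count.

Gene matches are our cloudy wells. In people with short bowels, baiA, baiB, baiCD, baiF and baiH can turn up together although secondary bile acids are nearly absent, probably through homologs in other bacteria. We should suspect that a vote among genes would likewise make deficient dogs look normal.

The water analyst can retest a well by species-specific PCR. Our best candidate, from limited human evidence, is baiE, so let that decide. Finding baiG or baiI strengthens the call, but their absence doesn't exclude production. Use references from diverse carriers, including uncultured Oscillospiraceae, or your negatives will be unreliable. Don't simply lower the identity cutoff, which can let in baiE-like genes from outside complete operons. Then measure fecal bile acids in a subset. If the rule transfers to dogs, positives should contain substantial deoxycholic and lithocholic acids, and negatives mostly primary bile acids.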